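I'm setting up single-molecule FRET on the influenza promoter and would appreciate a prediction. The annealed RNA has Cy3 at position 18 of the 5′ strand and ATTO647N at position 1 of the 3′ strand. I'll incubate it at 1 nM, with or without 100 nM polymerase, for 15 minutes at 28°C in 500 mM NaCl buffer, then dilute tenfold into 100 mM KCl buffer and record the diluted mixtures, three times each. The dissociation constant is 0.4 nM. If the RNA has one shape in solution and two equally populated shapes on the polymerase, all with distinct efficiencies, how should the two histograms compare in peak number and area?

The detail to check is the tenfold dilution, since any RNA released would add its own peak to the polymerase histogram. During recording you will have 0.1 nM RNA and 10 nM polymerase, which is still 25 times the dissociation constant. Taking 0.4 nM to apply in the recording buffer, the bound fraction is about 10/(10 + 0.4), or 96%. Even if only half the protein were active, it would be about 93%. Free RNA is therefore far too scarce to supply one of two major peaks, and your RNA-only sample shows exactly where it would fall.

RNA alone should give one peak containing essentially all the doubly labelled molecules. With polymerase, expect two main peaks at new efficiencies, each holding roughly 48% of the area. The remaining 4% or so will lie at the free-RNA position, as a small bump or shoulder that may be hard to see. After normalising the histograms, each bound peak should have about half the area of the single RNA-only peak.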